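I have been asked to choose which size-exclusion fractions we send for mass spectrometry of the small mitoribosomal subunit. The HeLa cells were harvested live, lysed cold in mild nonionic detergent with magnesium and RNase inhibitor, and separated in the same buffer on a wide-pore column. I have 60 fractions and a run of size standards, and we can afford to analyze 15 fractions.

A hasty choice based on assembled mass could miss these proteins entirely if this were a formaldehyde-fixed sample extracted in SDS. There, subunits stay together only if they are covalently joined. Even heavy fixation that holds cytosolic complexes together can leave the small mitoribosomal subunit eluting as monomers of tens of kilodaltons. I would need evidence of crosslinking in the matrix before picking early fractions.

Our sample, though, was lysed and separated under native conditions. The particle is held together by its own protein and RNA contacts, which this buffer is meant to protect. Its survival does not depend on crosslinks, so assembled size is the right guide.

I will plot the logarithm of each standard's mass against its elution volume, fit a line over the resolving range, and find the position for about 1 MDa. I will submit 15 consecutive fractions around it, extending toward the earlier side to catch whole mitoribosomes. When the data return, I will overlay the subunit profiles and report their shared peaks as usual.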